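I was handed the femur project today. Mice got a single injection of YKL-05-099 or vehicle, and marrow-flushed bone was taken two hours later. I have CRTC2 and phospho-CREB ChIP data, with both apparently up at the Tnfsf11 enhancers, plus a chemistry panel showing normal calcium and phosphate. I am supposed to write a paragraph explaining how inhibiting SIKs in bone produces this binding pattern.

CRTC2 makes sense, since SIK inhibition frees it. I could argue that it then holds CREB on DNA, but these mice have parathyroid glands. If the drug raised parathyroid hormone (PTH), I could be looking at a response as large as a hormone injection would give. Normal minerals don't exclude that.

First I need serum PTH from half an hour to a day, covering one to three hours closely and including our harvest. I'll assay the gene's other hormonal regulators too. Some labs find no acute PTH rise with SIK inhibitors, so I have to check ours.

Next I need a chemically unrelated inhibitor with its own vehicle. SK-124 should serve, provided it recruits CRTC2 in bone and PTH stays flat. I'll also inject PTH and run a separate time course, since kidney timing may not apply to femur.

Whatever both inhibitors do is probably on-target. If phospho-CREB rises only with PTH and a PTH-raising drug, it is probably hormonal. Potency or off-target differences could still explain that, so I'll request receptor blockade. For now, my paragraph will leave the mechanism open.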